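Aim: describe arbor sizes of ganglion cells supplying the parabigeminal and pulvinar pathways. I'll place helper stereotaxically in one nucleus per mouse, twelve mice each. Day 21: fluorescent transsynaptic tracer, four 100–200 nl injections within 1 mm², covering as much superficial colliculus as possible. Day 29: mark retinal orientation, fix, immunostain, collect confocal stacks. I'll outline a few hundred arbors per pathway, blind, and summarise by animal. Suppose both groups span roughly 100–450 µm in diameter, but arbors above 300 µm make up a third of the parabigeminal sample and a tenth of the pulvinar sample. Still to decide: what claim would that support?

This would support the claim that both pathways draw on ganglion cells across a similar size range, but the parabigeminal pathway samples large-field cells more heavily. Arbors above 300 µm are about three times as frequent among its labelled inputs.

Twelve mice per group and a few hundred blind outlines per pathway should comfortably resolve a third versus a tenth. Report each animal's fraction above 300 µm, the group difference with its confidence interval, and the full size distributions.

Could retinal position explain it, given that some types have larger arbors in nasal than temporal retina? The groups would have to sample consistently different, widely separated regions. But the labelled region is set mainly by the collicular injections, which follow the same broad pattern in both groups. Variation in placement should therefore add scatter among mice, with little chance of producing a threefold group difference. The orientation marks allow cell positions to be shown alongside the sizes.

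Wording to use: "Large-arbor ganglion cells make up a greater share of labelled inputs to the parabigeminal pathway than to the pulvinar pathway."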